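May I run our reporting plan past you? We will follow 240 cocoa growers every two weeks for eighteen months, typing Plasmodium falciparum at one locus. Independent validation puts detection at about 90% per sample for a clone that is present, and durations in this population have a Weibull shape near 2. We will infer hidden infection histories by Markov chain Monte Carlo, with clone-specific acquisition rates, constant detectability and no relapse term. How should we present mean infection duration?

The natural first choice is the posterior estimate with its credible interval, and here that is the right one.

The relapsing version of this model underestimates blood-stage duration and time to relapse in simulated Plasmodium vivax cohorts typed at one locus. Your parasite, however, is falciparum, which has no dormant liver stage, and you are fitting the relapse-free version. That version recovers simulated falciparum durations when detection is good and the Weibull shape is not small. It does run short with poor detection or widely varying durations, but 90% detection and a shape near 2 put you in neither situation.

Fit the model as planned. If your software returns a Weibull scale and shape k, convert each posterior draw to a mean by multiplying the scale by Γ(1+1/k), where Γ is the gamma function. Take the median of those means, with the 2.5th and 97.5th percentiles. Report these as your duration estimate and its 95% credible interval, alongside the visit spacing, detectability and fitted shape.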